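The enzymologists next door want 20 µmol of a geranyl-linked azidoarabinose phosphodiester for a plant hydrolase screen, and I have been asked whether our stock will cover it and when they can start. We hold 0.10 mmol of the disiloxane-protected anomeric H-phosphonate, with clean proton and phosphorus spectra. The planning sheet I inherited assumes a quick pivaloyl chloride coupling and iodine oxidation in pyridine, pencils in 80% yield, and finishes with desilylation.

Yields like the one on this sheet come from substrates that keep their phosphorus when activated. Mine carries it at a reactive anomeric carbon, where pyridine can displace it during coupling or oxidation. Much of our stock could become N-glycosyl pyridinium salt, which is useless for the screen. My forecast must therefore rest on hindered 2,6-lutidine in both stages, with a slower coupling and a modest yield.

On the first day, I will co-evaporate the salt with toluene and leave it on the pump overnight.

On the second, I will stir it for ten minutes with 0.50 mmol of geraniol in 1 mL of dry lutidine, then drip in 0.25 mmol of pivaloyl chloride at room temperature. I choose these proportions because allylic alcohols can give troublesome pivaloyl by-products. I will track aliquots by ³¹P NMR for around 22 hours and move on at completion, before more disiloxane opens.

On the third, I will cool to 0 °C and give it an hour with 0.15 mmol of iodine in 1 mL of 50:1 lutidine/water. Thiosulfate in triethylammonium bicarbonate ends the reaction. Chloroform extraction, silica chromatography (0–10% methanol in chloroform, 1% triethylamine) and a buffer wash should furnish the salt.

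I will count material as product only if it resonates near −2 ppm in CDCl₃ and its anomeric proton retains a 6–7.5 Hz phosphorus splitting. Disiloxane-opened diester counts too, since desilylation follows. Pivaloyl impurities near −5 and −9 ppm can be removed afterwards by gel filtration.

A simple alcohol would give about 40%, and a terpenol roughly 25–45%. That means 25–45 µmol before deprotection, so at the low end I would need 80% recovery afterwards. These estimates rest on little evidence. I will tell them that our stock may only just suffice, start making more precursor, and confirm their date once I have weighed the diester.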